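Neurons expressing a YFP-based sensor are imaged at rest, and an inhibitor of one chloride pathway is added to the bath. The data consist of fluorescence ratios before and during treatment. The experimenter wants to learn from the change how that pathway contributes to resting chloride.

Passive chloride flow stops when Vm = 59 log₁₀([Cl]in/[Cl]out), in millivolts at room temperature. Rearranging gives [Cl]in = [Cl]out × 10^(Vm/59). An inhibitor that depolarizes by 10 mV thus multiplies the equilibrium level by about 1.5, and unblocked routes can carry chloride up toward it. A rising signal therefore need not mean acid quenching.

The equation has two inputs, so examine both. Repeat the treatment in about 8 mM external chloride, substituting gluconate, and measure the drug's effect on Vm. Depolarization plus a vanished rise supports influx. A surviving rise suggests pH or optical interference.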